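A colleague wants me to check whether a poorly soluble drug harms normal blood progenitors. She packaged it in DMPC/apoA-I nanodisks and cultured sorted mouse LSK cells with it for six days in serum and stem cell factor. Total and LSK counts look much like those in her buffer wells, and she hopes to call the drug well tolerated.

I can't conclude that yet. Drug-free disks can raise both total and absolute LSK numbers, even without detectable β-catenin stabilization, so their boost could conceal harm. HDL's suppressive action in animals or under LDL stimulation doesn't predict its behavior alone in culture.

I'll rerun her experiment with an empty-disk arm matched for lipids, apoA-I, dose and feeding. For both counts, I'll divide empty by buffer to measure the carrier, then loaded by empty to measure the drug, within each repeat. Support for the boost is limited, so that first ratio matters.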